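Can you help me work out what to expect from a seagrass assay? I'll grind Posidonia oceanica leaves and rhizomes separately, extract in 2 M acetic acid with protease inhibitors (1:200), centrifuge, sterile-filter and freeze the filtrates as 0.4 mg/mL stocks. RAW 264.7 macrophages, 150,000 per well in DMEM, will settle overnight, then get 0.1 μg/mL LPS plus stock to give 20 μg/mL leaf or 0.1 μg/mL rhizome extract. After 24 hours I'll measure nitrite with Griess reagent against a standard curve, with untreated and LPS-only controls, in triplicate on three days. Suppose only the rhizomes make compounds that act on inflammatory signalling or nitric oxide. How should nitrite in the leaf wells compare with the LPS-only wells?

Let's follow the solvent, because nothing described removes or neutralises the 2 M acetic acid. Reaching 20 µg/mL from 400 µg/mL is a 1:20 dilution, so the leaf wells receive about 100 mM acid. The rhizome dilution is 1:4,000, giving only 0.5 mM.

Against that we have about 44 mM bicarbonate in standard DMEM. It easily absorbs the rhizome dose, but the leaf dose exhausts it, leaving roughly 44 mM acetate and 56 mM acetic acid, at about pH 4.7. Acetic acid enters cells within minutes, whereas LPS takes hours to induce nitric oxide synthase. The macrophages will be disabled or dead before they make appreciable nitric oxide, and neither planned control would reveal why.

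So we expect leaf-well nitrite far below LPS-only, near or below the untreated level, even though the leaves contain nothing active. Any phenol red will turn yellow. This is acid toxicity mimicking an anti-inflammatory effect. We should freeze-dry the extracts, redissolve them in neutral buffer and check the medium's pH, then include a viability assay and an identically processed solvent blank, containing the protease inhibitors, at each dilution.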